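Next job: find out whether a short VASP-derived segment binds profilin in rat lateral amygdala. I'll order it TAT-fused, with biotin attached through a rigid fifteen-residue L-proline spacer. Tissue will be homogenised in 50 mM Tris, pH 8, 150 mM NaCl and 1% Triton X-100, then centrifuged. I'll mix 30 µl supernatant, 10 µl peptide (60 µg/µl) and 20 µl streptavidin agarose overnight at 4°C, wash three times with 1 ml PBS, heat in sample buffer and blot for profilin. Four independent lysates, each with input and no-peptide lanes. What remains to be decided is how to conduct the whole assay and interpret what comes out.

A profilin molecule released into this lysate stays folded in cold Triton, with its polyproline-binding site available. It then meets a construct offering two potential ligands: the VASP segment and fifteen consecutive L-prolines. That spacer forms the polyproline II helix that profilin recognises, which is why poly-L-proline is used to purify it. Profilin can therefore bind even if the VASP segment is inactive, and the no-peptide lane would still be clean.

Overnight, it also encounters far more free peptide than immobilised peptide. The 600 µg added is roughly 100 to 150 nmol, whereas 20 µl of beads typically holds a few nanomoles at most. Most profilin will bind soluble peptide and leave with the supernatant, and more will dissociate during the washes. A blank result could therefore mislead too.

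Sticking to agarose, biotin or TAT is a smaller concern. The no-peptide lane reveals bead binding, and neither tag offers anything comparable to the proline tract.

As designed, a band would not demonstrate binding to the VASP segment. The construct should be ordered with a PEG or aminohexanoyl spacer, alongside a matched version with the segment's key prolines substituted and a tag-and-linker control. Biotinylated polyproline can serve as the positive control. Beads should be preloaded, washed free of excess peptide, incubated with lysate and then washed quickly in the cold. Profilin recovered only with the intact segment, and competed away by untagged segment, would support specific association. Purified profilin would establish whether binding is direct.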